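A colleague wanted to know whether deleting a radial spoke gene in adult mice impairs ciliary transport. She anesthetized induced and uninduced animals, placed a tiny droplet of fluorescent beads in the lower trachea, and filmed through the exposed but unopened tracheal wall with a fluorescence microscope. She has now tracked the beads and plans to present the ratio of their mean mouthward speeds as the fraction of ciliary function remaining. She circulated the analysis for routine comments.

The tracking is reusable, but these movies measure total transport. The mice were breathing through the trachea, and expiratory airflow carries mucus whether its label is fluorescent or radioactive. Large-airway clearance can stay near 80% of normal with no ciliary beating at all, so her ratio could make complete failure look minor. Subtracting the speed of a live immotile reference would also mislead, since air does little extra work where cilia are effective.

She should repeat the measurement in freshly euthanized animals. After a ketamine/xylazine overdose and confirmation of death, she should immediately deposit the beads and start filming within about 30 seconds. Each body must stay horizontal at 37°C, with the airway unopened and the timing consistent. Working cilia should then maintain most of their transport, whereas beads over immotile cilia should make almost no progress. The figure to present is 100 × induced speed/uninduced speed, taken early in the recording and including stationary beads.

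Evidence across laboratories is mixed, so she should test her own setup by comparing normal mice alive and freshly euthanized, and by confirming that transport stops in a euthanized immotile reference. Intermediate values may not be proportional to ciliary function.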